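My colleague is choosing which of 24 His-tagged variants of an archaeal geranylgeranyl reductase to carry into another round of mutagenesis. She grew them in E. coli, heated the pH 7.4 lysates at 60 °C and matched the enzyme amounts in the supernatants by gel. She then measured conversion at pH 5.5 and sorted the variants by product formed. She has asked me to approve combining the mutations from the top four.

Hold off on combining them. This reductase can survive neutral heating yet largely precipitate at pH 5.5, so the ranking may reflect how much of each variant stayed dissolved. Gels run before acidification cannot tell. Purify the variants from unheated lysate on cobalt or nickel resin, elute at pH 7.4 and add acidic buffer only as the reactions are assembled. Evidence for this loss is limited, so spin mock reactions after the full incubation and examine both fractions by gel. Confirm turnover of a known substrate, then rank the variants again.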